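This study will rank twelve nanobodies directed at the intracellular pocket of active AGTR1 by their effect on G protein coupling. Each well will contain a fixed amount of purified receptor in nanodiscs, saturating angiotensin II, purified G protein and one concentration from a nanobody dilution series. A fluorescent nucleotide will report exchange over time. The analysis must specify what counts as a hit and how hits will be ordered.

The expected direction is a decrease. Direction needs separate testing when such nanobodies are expressed in living reporter cells. In yeast, they increase a mutant AGTR1's agonist-driven signal by roughly two- to tenfold or more, possibly through greater surface delivery or tighter agonist binding. Neither route is open here. Purified receptor cannot be replenished by trafficking, and saturating agonist leaves no occupancy to gain. Enough pocket binder will therefore inhibit coupling.

We will fit the initial exchange rate in each well and subtract the rate for G protein with empty nanodiscs. Percent inhibition will be 100 × (1 − corrected rate with nanobody / corrected rate without nanobody). An irrelevant nanobody at matching concentrations will control for nonspecific effects, and G protein concentration will stay constant because it affects apparent potency.

A hit must show reproducible, concentration-dependent inhibition beyond that control. Curves that do not reach half inhibition will be reported as having an IC50 above the highest concentration tested. We will fit the remaining curves and rank hits from lowest to highest IC50.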